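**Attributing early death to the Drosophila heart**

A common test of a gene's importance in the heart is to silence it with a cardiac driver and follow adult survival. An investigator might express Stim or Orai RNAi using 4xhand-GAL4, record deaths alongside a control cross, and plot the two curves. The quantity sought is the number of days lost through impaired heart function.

Remove both wings from knockdown and control adults on their day of eclosion, and verify the outcome with tinC-GAL4. Cut near the hinge under brief anesthesia, whatever the wing's appearance, and preserve the thorax, legs and halteres. Follow at least three independent cohorts, taking each deficit as the control Kaplan–Meier median less the knockdown median.

The need for surgery arises from the driver. Unlike tinman, hand is expressed in the wing hearts, and this probably explains why silencing either gene with 4xhand-GAL4 leaves wings blistered or torn. Affected animals may become trapped in their vials. An ordinary control has normal wings and cannot account for these deaths, so the apparent cardiac deficit swells by a factor of about 2.5. Because tinC-GAL4 spares the wings, its deficit should resemble the wingless estimate.

The mechanism is inferred, and the factor should not be generalized to other genes. To estimate the wing contribution directly, keep intact groups and subtract the wingless deficit from theirs. Clipping leaves effects in other tissues possible and is unsuitable when flight or courtship matters.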